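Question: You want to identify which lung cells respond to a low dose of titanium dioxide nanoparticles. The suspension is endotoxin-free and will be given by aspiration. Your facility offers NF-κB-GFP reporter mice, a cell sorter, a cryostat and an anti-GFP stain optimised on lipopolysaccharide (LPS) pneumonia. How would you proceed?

Model answer: Endotoxin, the customary suspect, is already excluded. However, the available detector was tuned on an extreme case, and such detectors can leave real but lesser activity at baseline. Similarly, a gel stained under dilute hydrogen reveals some hydrogenase complexes while hiding others, which probably need more gas. Here LPS supplies the readily seen signal, and particle responders could be scored as silent.

With carbon nanoparticles, inflamed reporter lungs can show no GFP in any cell despite strong LPS staining, probably because the stain is insensitive. For titanium dioxide this is a suspicion, so let transcripts decide. Find the peak by whole-lung qPCR, then purify epithelial cells and macrophages from at least four independent preparations per treatment. Measure Cxcl1, Cxcl5, Tnf and Nfkbia against vehicle and LPS controls. Reproducible induction of several targets identifies a responder even where matching sections are blank.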